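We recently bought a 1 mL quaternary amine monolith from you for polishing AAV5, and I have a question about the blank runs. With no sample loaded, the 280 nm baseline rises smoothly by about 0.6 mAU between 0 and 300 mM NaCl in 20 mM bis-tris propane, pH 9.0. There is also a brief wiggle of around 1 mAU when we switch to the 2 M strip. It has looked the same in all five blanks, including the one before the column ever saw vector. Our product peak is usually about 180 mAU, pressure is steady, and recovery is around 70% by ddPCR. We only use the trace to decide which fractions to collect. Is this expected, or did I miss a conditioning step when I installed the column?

This is expected, and nothing you describe suggests a missed conditioning step. A smooth rise of 0.6 mAU is normal in a salt gradient, because the refractive index changes with NaCl concentration and the salt carries traces of UV-absorbing impurities. The wiggle at the 2 M strip is the same optical effect, produced as a sharp salt front passes through the flow cell.

Since the pattern was there before the column saw vector and has stayed the same through five blanks, it is not carryover. The drift is only about 0.3% of your product peak, so it will have no practical effect on fraction selection, and you do not need to subtract it. Steady pressure and 70% recovery are also consistent with a healthy AAV polishing step.

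Carry on with your current method, cleaning and storing the column as the instructions describe. It is useful to save one of these blanks, along with the pressure at your usual flow rate, as a reference for later runs. A new peak in the blank, climbing pressure, or a sustained shift in elution conductivity or recovery would be a reason to check the buffers and clean the column.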